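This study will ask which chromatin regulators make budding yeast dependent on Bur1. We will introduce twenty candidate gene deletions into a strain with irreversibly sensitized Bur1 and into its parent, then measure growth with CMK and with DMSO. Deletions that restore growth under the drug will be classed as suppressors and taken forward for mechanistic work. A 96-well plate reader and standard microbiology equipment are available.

Growth in CMK depends on the culture format. Sensitized Bur1 cells stay blocked for days on agar, whereas inhibition in liquid wanes in roughly one cell cycle and, in practice, the cells keep growing. Plate-reader curves could thus leave little defect for a suppressor to rescue.

Since laboratories report differing outcomes, we will first compare our sensitized strain with its parent in both formats. Agar will be used unless only liquid separates them. If neither does, we will blot a Bur1-dependent phosphorylation at 0, 15, 60 and 90 minutes, and recheck the allele, stock and readout if it never falls.

For the screen, density-matched cultures will be spotted in threefold dilutions on YPD with 10 µM CMK or DMSO. Every plate will carry the sensitized strain and parent without deletions. Each deletion in the parental background will control for unrelated drug effects.

We will count the dilution steps lost on CMK relative to DMSO. Deletions that consistently lose fewer steps than the sensitized control, across independent isolates, will advance as candidate suppressors.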